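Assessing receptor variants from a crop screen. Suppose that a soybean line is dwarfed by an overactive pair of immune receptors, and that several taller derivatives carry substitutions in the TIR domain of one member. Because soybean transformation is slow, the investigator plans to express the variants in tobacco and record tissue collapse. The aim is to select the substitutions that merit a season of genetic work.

A receptor and its isolated signaling domain can give different answers about the same substitution. The established case is Arabidopsis RPS4, where A38V and L101F, recovered from suppressed slh1 plants, prevent the TIR domain from killing tobacco cells but allow the complete receptor to do so with RRS1. Selection based only on the complete pair would exclude both.

For a soybean receptor, testing both forms is a reasonable first approach, although its advantage outside RPS4 remains to be shown. Begin by expressing a GFP-tagged wild-type TIR fragment, analogous to RPS4 residues 1–250. The fragment is usable only if it causes death. Otherwise, work with the complete pair.

With a usable fragment, introduce each substitution into both forms. Infiltrate fragments alone and complete receptors with their activating partner, always beside wild type. Assess accumulation by immunoblot after two days and death after three. Where possible, include a neutral substitution, whose failure would rule out classification by the fragment alone.

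Loss of death in a well-accumulated fragment demonstrates lost domain autoactivity, and crosses must decide whether it explains the taller plants. Select substitutions that fail in either form.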